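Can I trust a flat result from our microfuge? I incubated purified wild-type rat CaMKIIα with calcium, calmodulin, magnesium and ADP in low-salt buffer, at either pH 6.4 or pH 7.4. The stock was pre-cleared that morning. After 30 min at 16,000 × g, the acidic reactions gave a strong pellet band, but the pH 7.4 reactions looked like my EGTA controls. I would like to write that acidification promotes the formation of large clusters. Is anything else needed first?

Best answer: Your reading is sound, and you can keep the spin you used.

A flat result at 16,000 × g is misleading when the induced clusters sediment too slowly to reach the bottom of the tube. That happens with purified CaMKIIβ, probably because its clusters are smaller or less dense. For that isoform, you would pre-clear at 100,000 × g for 45 min and collect the clusters at the same force for 30 min at 4 °C.

Your protein is wild-type α, whose clusters pellet well in a microfuge. The acidic reactions also show that your spin collects clusters of this very preparation.

Quantify the pellet (P) and supernatant (S), correcting for the share of each that you loaded, and calculate P/(P + S) for every replicate. Report the fractions at both pH values alongside the EGTA control, and give the ratio of each to that control. If the difference holds across independent reactions, go ahead with your sentence about acidification and large clusters.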